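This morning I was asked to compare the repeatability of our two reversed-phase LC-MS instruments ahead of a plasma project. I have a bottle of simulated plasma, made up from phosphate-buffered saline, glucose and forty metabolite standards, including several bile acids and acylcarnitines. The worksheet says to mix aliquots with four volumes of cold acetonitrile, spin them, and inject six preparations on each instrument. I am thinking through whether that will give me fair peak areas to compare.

With real plasma I would want 1% formic acid in the sample ahead of the acetonitrile, since hydrophobic compounds seem to be dragged down with carrier proteins otherwise. The bile acids made me think of it. But this bottle holds only salts, sugar and standards. Without albumin or any other protein, nothing is bound to a carrier and no protein pellet will form, so that reason for acidifying does not apply. I will follow the worksheet unchanged, split each preparation between the instruments, and compare the coefficients of variation of the peak areas.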